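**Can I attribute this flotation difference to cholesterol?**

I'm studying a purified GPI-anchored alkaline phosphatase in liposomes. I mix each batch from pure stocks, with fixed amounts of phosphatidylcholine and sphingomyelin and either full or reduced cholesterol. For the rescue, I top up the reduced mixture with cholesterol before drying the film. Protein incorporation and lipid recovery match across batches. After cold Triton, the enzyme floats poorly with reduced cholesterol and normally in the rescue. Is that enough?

**Best answer**

Ordinarily you would compare low cholesterol with restored cholesterol and credit the difference to the sterol, and the weak point is that depletion may have removed something else. This happens when membranes are stripped with methyl-β-cyclodextrin, which can take phosphatidylcholine and sphingolipids too. Cholesterol might then rescue by standing in for them. Experience with that reagent is inconsistent across labs, so anyone using it should measure what their membranes lose.

Your compositions were set by pipetting, however. You held the other lipids fixed and stripped nothing from the vesicles before the detergent test. There is no unidentified loss to hunt for, and the straightforward reading is right.

Calculate the floating enzyme as a fraction of the enzyme across the whole gradient. Repeat with independently prepared batches, keeping temperature and the detergent-to-lipid ratio consistent, and plot that fraction against cholesterol content. If the pattern holds, state that cholesterol promotes the enzyme's association with detergent-resistant membranes in this lipid mixture.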